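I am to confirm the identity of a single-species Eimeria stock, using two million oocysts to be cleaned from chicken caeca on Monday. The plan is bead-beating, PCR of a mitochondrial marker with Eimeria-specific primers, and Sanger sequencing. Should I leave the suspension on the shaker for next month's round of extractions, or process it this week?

Whatever concentration I write on the tube will describe all the DNA in it. When several sources feed one measurement, the one on the label can be a small minority, and here chicken and bacteria may supply most of the mass.

That would matter for a shotgun library, which samples molecules indiscriminately. Fresh oocysts can give almost no parasite reads, whereas about five weeks in dichromate at room temperature can lift nuclear coverage some fortyfold, probably as foreign DNA decays.

But for that loss to occur, foreign molecules must compete for reads. My primers select the parasite's marker, and two million oocysts supply ample template. I want the amplicon's sequence, which is the same however much chicken DNA surrounds it. Waiting would give me the same species name a month later. I'll break the oocysts this week and run the PCR as usual.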